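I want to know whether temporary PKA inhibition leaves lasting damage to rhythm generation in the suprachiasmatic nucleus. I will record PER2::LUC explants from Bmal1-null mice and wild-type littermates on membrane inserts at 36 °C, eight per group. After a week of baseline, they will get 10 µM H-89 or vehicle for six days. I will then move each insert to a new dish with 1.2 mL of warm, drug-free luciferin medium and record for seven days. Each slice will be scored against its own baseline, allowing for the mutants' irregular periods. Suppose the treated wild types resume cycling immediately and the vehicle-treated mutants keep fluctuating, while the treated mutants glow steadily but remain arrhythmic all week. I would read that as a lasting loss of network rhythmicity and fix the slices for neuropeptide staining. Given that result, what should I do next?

The steady glow tells you that the treated mutants are alive and have substrate, so wholesale tissue death is unlikely. The vehicle-treated mutants keep fluctuating through the same transfer, which argues against handling or time in culture as the cause. Six days of inhibition could also let cAMP build up, since PKA activates some of the enzymes that degrade it, but any resulting overshoot should be brief once the drug has gone. It would hardly explain a whole flat week.

But has the drug gone? You are moving a wet membrane and a slice that have soaked in H-89 for six days, without rinsing either. If 50 µL came across, that alone would give about 0.4 µM in the new dish. That is a modest concentration for intact cells, but H-89 also partitions into tissue and can leave slowly, and whatever leaves stays in the same 1.2 mL all week.

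The immediate recovery of your wild types seems reassuring, yet it shows only that any residue is too weak to stop an intact clock. Their cells each have a working transcriptional oscillator. Without BMAL1, the fluctuations depend on signalling between neurons, in which cAMP and PKA play a central part. Partial inhibition that a wild type tolerates could therefore keep a mutant slice flat. You would see exactly this pattern with no lasting damage, and staining would not resolve it, because continued inhibition could itself alter neuropeptide levels.

I cannot tell you that carryover is the more likely explanation, but it is plausible enough to undermine your reading, and fixation would remove your chance to test it. Keep the slices alive. Rinse the inserts through several generous changes of warm, drug-free medium over a day, treating the vehicle slices identically, and record for another week. If the fluctuations return, the loss was reversible. If the treated mutants stay flat while their controls continue, you have a much stronger case for lasting loss, and that is the time to fix them.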